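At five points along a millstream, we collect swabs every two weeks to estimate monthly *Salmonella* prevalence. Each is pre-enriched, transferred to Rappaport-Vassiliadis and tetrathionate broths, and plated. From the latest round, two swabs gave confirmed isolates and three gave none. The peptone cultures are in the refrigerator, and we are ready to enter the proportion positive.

Streak the three negative swabs' pre-enrichments directly onto XLT-4 before scoring them. A broth positive requires both growth in pre-enrichment and recovery through a broth. If p is the fraction of pre-enrichments holding *Salmonella* and r is the chance of that recovery, broths measure p × r. For surface water, r can fall below one and shift seasonally. Direct plating bypasses that step, so report (2 + d)/5, where d counts newly confirmed swabs. Evidence on the gain is limited, so track d, and treat every round you compare alike.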